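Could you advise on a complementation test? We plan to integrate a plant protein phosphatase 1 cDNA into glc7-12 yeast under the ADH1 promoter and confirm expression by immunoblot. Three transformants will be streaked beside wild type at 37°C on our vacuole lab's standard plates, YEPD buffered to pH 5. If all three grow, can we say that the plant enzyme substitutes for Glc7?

Not from those streaks alone. A rescue test assumes that the unrescued host would fail under identical conditions, and you are taking that failure on trust in a modified medium. Since a recipe can itself relieve a conditional defect, an added gene may receive credit that it hasn't earned. In your case, even an inactive plant protein would appear to complement.

The glc7-12 single mutant already grows at 37°C on pH 5 YEPD. This suppression is unexplained, and on those plates the expected poor growth is seen when the strain also carries a vma deletion.

Move the test to unbuffered YEPD, and streak the transformants at 25°C and 37°C beside glc7-12 carrying the empty vector and glc7-12 carrying yeast GLC7. Claim complementation only if, on the same 37°C plate, the empty-vector strain fails while both phosphatase constructs support growth.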